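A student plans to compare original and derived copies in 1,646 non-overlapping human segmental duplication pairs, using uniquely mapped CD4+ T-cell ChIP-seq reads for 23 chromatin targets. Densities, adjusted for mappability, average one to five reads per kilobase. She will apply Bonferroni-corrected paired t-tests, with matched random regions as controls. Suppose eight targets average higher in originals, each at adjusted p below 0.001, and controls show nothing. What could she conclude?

My first thought is that one to five reads per kilobase will give noisy, skewed densities, which might trouble a t-test. But the test needs the mean paired difference to be approximately normal, and 1,646 non-overlapping pairs should deliver that. A few enormous outliers would have to dominate to spoil it, and those usually inflate the variance and weaken significance. Adjusted p below 0.001 means raw p below about 0.00004, leaving a wide margin for modest error.

I also wonder about mapping, since similar copies lose reads when only unique matches count. However, the sites that distinguish two copies generally make both mappable, and she has adjusted for mappability. A residual bias would have to favour originals systematically, and I would expect it to affect targets broadly. The null controls add reassurance about the analysis, although they cannot test every peculiarity of duplicated sequence.

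I think she can conclude that, in CD4+ T cells, original copies carry higher average signal than derived copies for those eight targets, which is a real chromatin asymmetry. It need not hold in every pair, and the other fifteen targets are not thereby shown to be equal. Whether duplication itself or the new genomic surroundings produced the difference remains open.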